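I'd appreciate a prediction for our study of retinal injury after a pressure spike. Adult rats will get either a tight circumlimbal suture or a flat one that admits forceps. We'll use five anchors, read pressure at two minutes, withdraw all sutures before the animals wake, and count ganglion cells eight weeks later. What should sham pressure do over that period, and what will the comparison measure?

Your baseline is an operated group with a long follow-up, so it is reasonable to ask whether the mock procedure could reproduce the injury and disguise its size. A flat loop left on a rat's eye can do that. It seems to tighten gradually, raising pressure within three to five weeks and costing the controls ganglion cells. But that requires a thread on the eye, and yours all come out on the operating table.

Expect the shams to read near their baseline at two minutes and to remain there, while tight sutures should spike to roughly 45 mmHg. Any difference in counts will estimate the effect of the brief constriction beyond that of anaesthesia and needle passage. Go ahead with the flat sham as you've described it.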